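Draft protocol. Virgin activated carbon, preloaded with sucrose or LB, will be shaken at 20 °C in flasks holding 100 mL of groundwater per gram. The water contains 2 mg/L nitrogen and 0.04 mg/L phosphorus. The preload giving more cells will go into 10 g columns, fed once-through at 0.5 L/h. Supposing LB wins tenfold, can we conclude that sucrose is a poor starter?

Comments. The trial gets a single helping of water, while the real process is fed continually. Organisms given fuel without enough of everything else tend to look incapable. Fly larvae, for instance, flee bacteria-laced yeast on nutrient agar but stay on plain agar, probably because the bacteria need fresh nutrients to make their repellent.

Your flask offers each gram just 0.004 mg phosphorus. LB brings its own and sucrose brings none, so you could reject sucrose for what is probably the flask's deficiency. Judge limitation by cumulative supply. Under flow, in groundwater like this, strongly adsorbed sucrose can give several times more biofilm than LB.

1. Multiply concentration by flow and time, and divide by dry mass. Eight days deliver about 19 mg nitrogen and 0.38 mg phosphorus per gram, against generous requirements of 1.2 and 0.26 mg.
2. Shake each gram in 50 mL of sterile 0.48 g/L sucrose for 24 hours, rinse briefly and pack.
3. Run once-through beside an unloaded column, and count attached cells at the temporary peak near day eight.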